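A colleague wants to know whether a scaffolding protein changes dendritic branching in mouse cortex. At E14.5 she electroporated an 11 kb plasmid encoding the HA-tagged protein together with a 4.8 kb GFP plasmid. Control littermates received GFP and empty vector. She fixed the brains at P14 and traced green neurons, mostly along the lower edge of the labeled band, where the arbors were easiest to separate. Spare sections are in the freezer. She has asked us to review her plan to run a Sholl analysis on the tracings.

The Sholl analysis should wait, because the traced neurons are the ones most likely to lack the scaffolding protein. In a mixed electroporation, the larger plasmid favors later-born, superficial neurons, while the smaller also labels an earlier-born, deeper fringe. Dilution of a scarcer large plasmid would predict the reverse. The likely cause is that small DNA travels farther through tissue in the electric field, reaching older cells already leaving the ventricle. Counting those cells as treated could hide a real branching effect.

She should stain the spare sections for HA, measure each soma's distance from the pia, and compare HA-positive with GFP-only cells within each brain. She should then trace confirmed expressers and controls at comparable laminar positions, using animals as replicates.

For the next litters, she should lengthen the GFP plasmid and empty vector to about 11 kb and check for similar supercoiling on an uncut gel. Equalizing molarity alone will leave the bias in place. The evidence for this bias comes from few brains, so her own staining must establish how much of the band is affected.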